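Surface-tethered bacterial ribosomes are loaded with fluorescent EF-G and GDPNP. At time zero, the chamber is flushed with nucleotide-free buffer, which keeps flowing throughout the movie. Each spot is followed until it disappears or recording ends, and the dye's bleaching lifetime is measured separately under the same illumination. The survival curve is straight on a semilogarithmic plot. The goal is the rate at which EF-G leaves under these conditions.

Begin by listing the ways a spot can vanish. In a GDPNP and GTP mixture, bound EF-G appears able to exchange nucleotide, escaping with GTP or stalling again with analog. Its lifetime then depends on their ratio, which must be titrated. Here the flowing buffer supplies neither nucleotide, so that competition is absent and an ordinary exponential analysis applies.

Departure at rate koff and bleaching at rate kb are independent, so their survival probabilities multiply:

S(t) = exp(−koff t)exp(−kb t) = exp(−kt), where k = koff + kb.

A spot that vanishes at time t contributes k exp(−kt) to the likelihood. A spot still present when recording ends contributes only exp(−kt). With n disappearances and a total observed time T, summed over all spots,

ln L = n ln k − kT.

Setting the derivative to zero gives k = n/T, with a standard error near k/√n. Therefore,

koff = n/T − 1/τbleach.

Report this as the departure rate of GDPNP-loaded EF-G in nucleotide-free buffer.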